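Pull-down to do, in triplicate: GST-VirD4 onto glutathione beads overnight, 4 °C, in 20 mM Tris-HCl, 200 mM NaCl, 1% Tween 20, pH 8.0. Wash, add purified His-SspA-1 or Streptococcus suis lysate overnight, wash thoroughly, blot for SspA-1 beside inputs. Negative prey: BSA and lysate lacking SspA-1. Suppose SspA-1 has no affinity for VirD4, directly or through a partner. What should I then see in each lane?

I'm relying on a method that works best with soluble, stable proteins, where prey stays on the beads only if the bait holds it. My first question is whether SspA-1 could stay for another reason. VirD4 is a membrane-associated coupling protein, so a poorly folded fusion might offer sticky surfaces, and prey could also adhere to GST or agarose. To mislead me, enough would have to survive thorough washing to give a clear band. With 1% Tween 20 and 200 mM NaCl, I'd expect a trace at most, provided I keep those conditions in the washes and spin out aggregates first. My negative prey can't test this, since neither contains SspA-1, so GST-only beads are a useful addition.

I also wonder about leaving a subtilisin-like protease with the bait overnight. It might clip the fusion or itself, but the cold should slow that, and cleavage would tend to remove signal. It could weaken my confidence in a negative result, which I can check by staining for intact bait, but it wouldn't create binding.

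With no affinity, then, I should see SspA-1 in the purified-protein and wild-type lysate inputs, possibly with smaller processed forms, and no band in the BSA or SspA-1-deficient inputs. All four pull-down lanes should be blank or near background for SspA-1, which will have left in the unbound fraction and washes. GST-VirD4 should appear in every bead lane on a protein stain or anti-GST blot.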